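Can a label change the answer it was added to reveal? Bacterial proteins are fused to a reporter enzyme to track their delivery into host cells. Some travel well with the reporter at one end and poorly with it at the other, possibly because it hides a signal or upsets folding.

Chemists meet a related problem with light-activated probes that identify a drug's RNA targets. A built-in capture tag can collect so much unrelated RNA that the target disappears, probably because the tag or linker binds RNA weakly. Attachments, then, can both remove interactions and add them.

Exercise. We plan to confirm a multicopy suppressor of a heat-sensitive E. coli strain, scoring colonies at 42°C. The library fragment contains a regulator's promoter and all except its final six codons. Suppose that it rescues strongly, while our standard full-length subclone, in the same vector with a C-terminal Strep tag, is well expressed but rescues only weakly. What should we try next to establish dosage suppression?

Solution. Two differently extended proteins are being compared, with no plain one for reference, and each extension may have interactions of its own. The Strep tag could be obstructing the regulator, like the delivery reporter. Alternatively, the tag and the library clone's vector-encoded tail could be conferring new behaviour, like the probe's tag. Raising expression until the subclone works might therefore "confirm" an effect that normal regulator lacks.

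In yeast, a junction that alters a protein's end can cause suppression, and a tag can reproduce it. In E. coli this is a suspicion to test. Sequence both junctions and translate to the first stop. Next, clone the intact, untagged gene with its native flanking sequences into the same vector, and plate it with both constructs and empty vector. Strong rescue would support dosage. If it fails, rebuild the exact library variant with the same flanking sequences to test whether its altered end is responsible.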